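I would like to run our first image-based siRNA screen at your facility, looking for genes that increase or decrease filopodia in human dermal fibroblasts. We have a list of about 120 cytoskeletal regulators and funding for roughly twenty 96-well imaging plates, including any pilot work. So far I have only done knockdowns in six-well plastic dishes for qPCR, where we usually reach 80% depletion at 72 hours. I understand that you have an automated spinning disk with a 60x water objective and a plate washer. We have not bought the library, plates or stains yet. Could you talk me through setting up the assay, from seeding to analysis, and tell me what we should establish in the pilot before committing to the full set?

I would reverse transfect in ordinary plastic 96-well plates (10 to 20 nM pooled siRNA, about 0.2 µl RNAiMAX per well), then replate at 72 hours into glass-bottom plates at 1,500 to 2,500 cells per well. Replating gives separated cells that spread in synchrony.

Fix by adding warm formaldehyde to 4% for 15 minutes, permeabilize in 0.1% Triton, and stain with phalloidin and DAPI. At 60x, take short, unbinned stacks covering 100 cells per well. Measure filopodia per unit perimeter, length, cell area and cell number with CellProfiler or FiloQuant, normalizing to each plate's nontargeting wells.

Spend four plates on the pilot before buying the library. First compare uncoated glass, poly-L-lysine (0.01%), laminin (10 µg/ml) and fibronectin (1 and 10 µg/ml) after 30, 60 and 120 minutes, or longer if attachment is slow. Then confirm knockdown in this format, testing CAPZB for more filopodia and fascin or MYO10 for fewer. Run these and nontargeting controls on each surface, since fibronectin can hide a hit: mouse fibroblasts lacking capping protein build stress fibers on it instead of extra filopodia. Your knockdowns may differ, so let the controls identify a baseline that can move both ways. Proceed when controls separate on two different days and automated counts match manual ones. Check the washer too, using slow dispensing and leaving 50 µl behind, because filopodia break easily and weakly attached cells wash off.

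Using the inner 60 wells, with 40 genes plus controls per plate, three replicates take nine plates. That leaves seven for repeats and confirming hits with individual siRNAs.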